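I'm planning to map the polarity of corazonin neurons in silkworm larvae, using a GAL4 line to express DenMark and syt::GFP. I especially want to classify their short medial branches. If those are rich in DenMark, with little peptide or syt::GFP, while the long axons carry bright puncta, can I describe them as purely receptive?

That description could erase real outputs. Larval Drosophila CCAP midline arbors look just like this, with bright syt::GFP elsewhere, yet make clear-vesicle output synapses. Silkworm neurons may or may not behave similarly.

Express nsyb::GFP and syt::GFP in separate animals, stain identically for GFP and corazonin, and compare medial branches with peptide-rich axons in each. Peptide-free stretches labeled only by nsyb::GFP are candidate outputs to confirm by immunogold electron microscopy. Even nsyb::GFP labels the CCAP arbors incompletely, so if both markers are blank, describe your branches as "output undetected."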